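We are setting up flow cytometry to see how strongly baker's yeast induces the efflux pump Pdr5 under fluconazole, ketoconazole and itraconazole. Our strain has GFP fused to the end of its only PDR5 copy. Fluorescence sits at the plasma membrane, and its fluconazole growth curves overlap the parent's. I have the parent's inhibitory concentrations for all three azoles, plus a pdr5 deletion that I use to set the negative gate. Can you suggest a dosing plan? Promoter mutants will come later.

Before booking the cytometer, measure minimum inhibitory concentrations (MICs) for parent, fusion and deletion in parallel on all three azoles. A tagged protein can protect fully against one drug yet severalfold less against its analogue. Neither correct localisation nor the fluconazole curves exclude this, so doses borrowed from the parent might arrest your cells.

Use twofold dilutions spanning the deletion's MIC to double the parent's. For each azole, parent MIC divided by fusion MIC is the cost of GFP, while fusion MIC divided by deletion MIC is the remaining protection. Repeat any one-step difference.

A weakened fusion can still report induction if it clearly outperforms the deletion on every azole. Rebuild it if it comes close to the deletion on any, or if you need native pump activity.

Scale each dose series to the fusion's own MIC, recording growth alongside fluorescence to locate the induction window. Judge your promoter mutants against the fusion strain, and state GFP's cost per drug. Weaker pumping could shift the response, so confirm claims about native dose dependence with parental transcript measurements.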